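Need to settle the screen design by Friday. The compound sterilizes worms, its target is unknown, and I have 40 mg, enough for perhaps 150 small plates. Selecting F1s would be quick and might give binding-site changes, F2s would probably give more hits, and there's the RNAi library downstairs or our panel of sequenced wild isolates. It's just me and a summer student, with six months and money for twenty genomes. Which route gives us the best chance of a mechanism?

I'd do an EMS screen and select fertile F2s. That recovers recessive pathway mutations as well as the dominant binding-site changes an F1 screen would find, and selection for fertility lets each plate test many worms.

Spend about 20 plates finding the sensitive stage and the lowest dose that leaves no escapers at screening density. Try small liquid cultures too, which may stretch the compound. Mutagenize L4s with 50 mM EMS for four hours, split about 10,000 F1s among 40 independent pools, and put roughly 500 to 1,000 synchronized F2s on each of 80 plates with concentrated food. Save 50 plates for retests and mapping, and keep one line per pool.

Sequence the parent and about 14 confirmed lines, reserving five genomes for mapping pools. Look for genes hit independently, then recreate the best alleles by CRISPR. Before sequencing, test dominance and resistance to an unrelated drug, which helps set aside general uptake or detoxification mutants. Clustered missense changes in an essential gene are your best sign of a target. Aim to sequence by month three.

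Switch to a larger F1 selection if early hits are all nonspecific, since rare target alleles need more genomes screened. If you do, freeze and sequence the earliest descendants and keep heterozygous calls, because an occasional F1 may owe its resistance to recessive mutations in two genes, one of which can later be lost. RNAi would exhaust your compound genome-wide but suits follow-up, and wild isolates are worthwhile only if a few differ sharply in sensitivity.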